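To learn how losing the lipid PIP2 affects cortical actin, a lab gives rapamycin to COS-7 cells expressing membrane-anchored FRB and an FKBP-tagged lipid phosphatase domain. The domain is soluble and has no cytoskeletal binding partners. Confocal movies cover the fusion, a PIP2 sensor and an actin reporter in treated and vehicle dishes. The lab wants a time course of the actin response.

The observed response combines travel to the anchor, lipid breakdown and actin remodeling. Travel becomes limiting when filaments hold the cargo, as with full-length DAAM1, which needs temporary release with latrunculin A. This domain has no such attachment, so it should arrive within minutes, and ordinary rapamycin addition is the right design.

Confirm arrival and sensor release in the movies. Then divide mean actin intensity in the outermost 1 µm by the cytoplasmic mean over time, inspect each region separately, and compare the curves with those from vehicle dishes.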